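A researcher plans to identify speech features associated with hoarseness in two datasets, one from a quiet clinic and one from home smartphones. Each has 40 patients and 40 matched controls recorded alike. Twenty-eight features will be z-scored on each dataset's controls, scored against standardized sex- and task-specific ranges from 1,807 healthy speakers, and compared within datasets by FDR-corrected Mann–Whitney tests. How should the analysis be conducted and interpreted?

Background noise lowers harmonics-to-noise ratio and can inflate jitter and shimmer, so raw smartphone values might look abnormal against cleaner reference audio. Here, however, patients and controls are recorded alike, each dataset is standardized on its own controls, and comparisons stay within datasets. Shared shifts and changes of scale are therefore removed. Mann–Whitney tests also depend only on ranks, which a common z-transformation preserves. A false group difference would require noise to differ systematically between patients and controls, and the design gives no reason to expect that.

Noise could still blur subtle features, which standardization cannot repair. It would need to approach the level of the voice's own aperiodic component to hide hoarseness. That is plausible for some fine perturbation measures, but unlikely to erase clear differences across the whole feature set in ordinary close-range recordings.

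The analysis can proceed as planned. Each feature should be standardized using the control mean and standard deviation, then scored against the standardized range for the appropriate sex and task. Scores should preferably remain continuous and signed, with one value per speaker in each test. FDR correction should cover all 28 features, and all tasks if these are tested separately, within each dataset, with rank-biserial effect sizes reported. Features that differ in the same direction in both datasets are the strongest correlates of hoarseness. A feature significant only in the clinic may be less robust at home, although differing significance alone does not show that. The scores describe deviation relative to similarly recorded controls and should not be read as absolute clinical cutoffs.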